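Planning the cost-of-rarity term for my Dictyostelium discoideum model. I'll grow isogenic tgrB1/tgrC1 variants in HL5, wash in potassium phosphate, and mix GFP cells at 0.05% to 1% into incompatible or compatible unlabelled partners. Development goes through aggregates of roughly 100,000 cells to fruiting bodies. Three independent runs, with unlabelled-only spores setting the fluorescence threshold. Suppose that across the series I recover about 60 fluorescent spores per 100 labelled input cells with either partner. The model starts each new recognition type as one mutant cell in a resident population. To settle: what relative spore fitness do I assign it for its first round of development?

The relevant quantity is the spore yield of rare cells among incompatible partners divided by their yield among compatible partners. Here that is 0.60 divided by 0.60, or 1. Losses during harvesting and any burden or incomplete detection of GFP are shared by both arms, so the missing 40% is not a cost of rarity.

The main question is whether this ratio extends to a single cell. An aggregate of 100,000 contains about 50 labelled cells at 0.05% and about 1,000 at 1%. These could conceivably find each other and supply the matching TgrB1/TgrC1 contacts that a lone mutant would lack.

For that to conceal a substantial cost, however, rescue would have to be essentially complete when only one cell in 2,000 is a match. Assuming roughly a dozen neighbours, the chance of having a matching neighbour at a given moment before sorting is about 0.6% at the lowest frequency and 11% at the highest. Movement and selective adhesion would raise both figures, but rescue that depended on encounters should still weaken over a twentyfold dilution. Instead, yield stays flat and equals the compatible control throughout. Highly efficient clustering is not strictly excluded, and imaging the 0.05% mixtures would reveal it, but the simpler reading is that rare cells sporulate without needing their own type.

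Assign the new type a relative spore fitness of about 1 for its first round, corresponding to a cost of rarity of zero, with uncertainty taken from the ratio across runs. Record the single-cell value as an extrapolation from 0.05% to 1%. Chance loss of the lone mutant belongs in the model's stochastic sampling step, with the same survival probability as a resident cell.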